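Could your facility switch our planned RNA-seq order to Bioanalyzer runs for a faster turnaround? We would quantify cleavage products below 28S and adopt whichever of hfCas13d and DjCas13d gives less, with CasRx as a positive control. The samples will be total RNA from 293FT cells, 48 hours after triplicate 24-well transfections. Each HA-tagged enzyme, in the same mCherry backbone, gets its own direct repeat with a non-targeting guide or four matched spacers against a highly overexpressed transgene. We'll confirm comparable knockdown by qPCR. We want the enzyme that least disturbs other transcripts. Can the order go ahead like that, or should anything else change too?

Suppose the traces come back with clear fragments for CasRx, faint ones for hfCas13d and none for DjCas13d. Could that happen without DjCas13d being the gentlest? A weak or poorly delivered enzyme would look clean, but comparable knockdown, matched spacers and the shared backbone largely answer that. A highly expressed target should provide ample activation, and the non-targeting guides would reveal degradation from transfection or handling.

What remains is the choice of substrate. Discrete fragments below 28S arise when an enzyme cuts particular exposed sites on a folded, protein-covered RNA. Since hfCas13d is a CasRx variant, fainter bands might reasonably track reduced activity at the same sites. DjCas13d is a different orthologue, whose sequence preferences and access to the ribosome need not match. It could spare those sites while cutting many messenger RNAs, and I would see exactly the same clean trace. Messenger RNA is only a few percent of the total and is spread over many lengths, so its loss would hardly register.

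If DjCas13d instead gave the stronger bands, it might simply favour an exposed ribosomal loop while doing less damage elsewhere. And if both candidates gave nothing, I would have no basis for choosing. The CasRx control would establish that the instrument detects CasRx damage, without showing that fragments track transcript loss equally across enzymes. The transgene qPCR cannot fill that gap, because it measures the intended target.

I don't know that the two rankings would disagree, but no Bioanalyzer outcome would tell me whether they did, and disturbance of other transcripts is the stated reason for choosing. Sequencing addresses that directly, with one weakness that matters here: ordinary normalisation can conceal a broad, even loss of messenger RNA.

I would therefore keep the RNA-seq order, adding external spike-ins in proportion to cell number at lysis so that global depletion is visible. At comparable knockdown, adopt the enzyme that disturbs endogenous transcripts least relative to its own non-targeting control.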